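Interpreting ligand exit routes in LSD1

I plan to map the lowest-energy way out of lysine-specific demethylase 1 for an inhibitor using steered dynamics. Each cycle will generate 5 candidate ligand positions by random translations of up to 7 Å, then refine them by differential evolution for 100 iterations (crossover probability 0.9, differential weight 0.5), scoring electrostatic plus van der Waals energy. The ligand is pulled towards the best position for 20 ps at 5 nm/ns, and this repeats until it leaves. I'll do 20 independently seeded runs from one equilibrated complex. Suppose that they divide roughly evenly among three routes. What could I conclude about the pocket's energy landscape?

An even split suggests three exits of similar difficulty, but that inference requires the search to find the best direction reliably and route frequency to reflect barrier height.

The first requirement is doubtful with only five candidates. Differential evolution builds each trial from differences between existing members, and five is barely above the usual algorithm's minimum of four. With a weight of 0.5 and crossover of 0.9, such a population tends to contract or stagnate near wherever its best early members fell. Running 100 iterations does not restore the lost diversity. This would matter little on a smooth surface with one basin, but a 7 Å search region inside a protein contains steep clashes separating several minima. Five starting points will often miss the best one. Each cycle advances the pull by only about 1 Å, so later cycles can correct some errors, but a few early choices can commit the ligand to a channel. Different seeds could therefore yield three routes even if one were clearly best.

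The second requirement is also weak. The score evaluates interaction energy at a destination, omitting the intervening barrier, entropy and most of the cost of solvent and protein rearrangement. At ordinary temperatures, a barrier difference of about 6 kJ/mol changes spontaneous flux roughly tenfold, whereas pulling at 5 nm/ns can readily force passage over much larger differences.

The supportable conclusion is only that three routes are passable under this steering. The split does not establish comparable barriers, and seed-dependent incomplete optimisation is a likely contributor. The direct check is to repeat the search with many seeds on identical frozen snapshots, comparing five candidates with roughly 30 to 50. If the larger population consistently finds lower scores and one direction, the exit runs should be repeated with it. Any routes that persist need free-energy profiles, for example from umbrella sampling, before being called energetically equivalent.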